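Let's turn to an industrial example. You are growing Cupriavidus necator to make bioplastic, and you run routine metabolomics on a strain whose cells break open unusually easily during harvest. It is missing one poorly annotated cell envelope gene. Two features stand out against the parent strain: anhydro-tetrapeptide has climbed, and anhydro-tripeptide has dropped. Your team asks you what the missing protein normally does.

You'll want to say it trims four residues to three in the cytoplasm. But these are scraps of wall, and a wall missing its periplasmic L,D-transpeptidase sheds fewer tripeptides to begin with. So ask three questions. Has UDP-MurNAc-tetrapeptide piled up? That favors a missing cytoplasmic carboxypeptidase. Has the wall itself lost tripeptides and 3-3 links? That favors the transpeptidase. Does the fragment difference survive deleting the importer AmpG in both strains? Then the protein probably acts before import. Ask all three, because these expectations come from another species.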